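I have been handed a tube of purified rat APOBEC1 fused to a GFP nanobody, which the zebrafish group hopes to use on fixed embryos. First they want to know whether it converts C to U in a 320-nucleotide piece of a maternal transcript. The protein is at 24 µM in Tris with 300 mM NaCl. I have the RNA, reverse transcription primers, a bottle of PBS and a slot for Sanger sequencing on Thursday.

A quick run in PBS would probably have me calling a good protein dead. Purified APOBEC1 fusions can lose all Sanger-visible editing at just 75 mM NaCl, or at 25 °C. Matching the embryos' growing temperature is therefore a risk too.

I will aim for about 20 mM NaCl in total. Putting 1 µL of stock into 20 µL gives 1.2 µM enzyme and carries in 300 × 1/20 = 15 mM salt, so I add only 5 mM more. The rest is 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM RNA, incubated for 16 hours at 37 °C.

After RT-PCR, I will calculate T/(C+T) from sense-strand peaks, especially at unpaired cytosines following A or U. About a quarter would be success, while anything below 5–10% disappears into noise.

These limits rest on one construct, and other labs' results are mixed. I will check ours with tubes at 50, 75 and 150 mM, plus a no-enzyme control.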